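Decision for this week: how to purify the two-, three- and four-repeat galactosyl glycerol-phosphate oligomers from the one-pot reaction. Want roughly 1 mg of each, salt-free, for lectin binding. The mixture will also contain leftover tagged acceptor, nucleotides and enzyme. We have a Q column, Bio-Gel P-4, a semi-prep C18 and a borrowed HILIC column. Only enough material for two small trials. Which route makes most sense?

I'd separate them on HILIC, then clean up on C18. Q is a poor bet at these lengths: galactose shortens anion-exchange retention while glycerol phosphate lengthens it, so short oligomers can elute with each other and the acceptor despite their extra charge. That happens on a PA100, and although Q may differ, I wouldn't spend one of two trials finding out. P-4 will give overlapping peaks.

1. Remove the enzyme with a rinsed 10 kDa spin filter, washing it twice with water.
2. Treat with alkaline phosphatase and filter again, since UDP and CMP can elute among your products. Skip this if your acceptor has a phosphate monoester you need to keep. Leftover donors will survive it.
3. For the first trial, run about 5% of the material on HILIC, starting with 80 to 40% acetonitrile in 20 mM ammonium acetate. Inject in as much acetonitrile as solubility allows. Both halves of the repeat add polarity, so retention should rise with length. Follow the tag and 260 nm, and identify peaks by negative-mode MS.
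4. If that works, use the second trial to test C18 cleanup on those fractions, after removing the acetonitrile. Load in 50 mM triethylammonium acetate and run 0 to 40% acetonitrile. A hydrophobic tag should hold the oligomers longer than residual donors. If the tag is very polar, use P-4 instead.
5. Run the bulk in two portions, or more if the column's capacity requires it, collecting small fractions and pooling only those that show a single length by MS.
6. Freeze-dry from water three times to remove volatile buffer. Freeze fractions promptly and avoid heat, because glycerol phosphodiesters are sensitive to both acid and base.

If HILIC doesn't resolve the lengths, spend the second trial on ion-pair C18 with a shallow gradient. A 25% polyacrylamide gel beside unreacted acceptor, imaged by the tag if it's fluorescent, is a cheap check for extension, though it may not resolve single repeats.

Before committing, estimate each oligomer's amount from the trial's tag signal. Allowing for losses, you want about 2 mg of each in the crude. Quantify the final products by tag absorbance or phosphate assay, as weighing 1 mg of hygroscopic salt is unreliable.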